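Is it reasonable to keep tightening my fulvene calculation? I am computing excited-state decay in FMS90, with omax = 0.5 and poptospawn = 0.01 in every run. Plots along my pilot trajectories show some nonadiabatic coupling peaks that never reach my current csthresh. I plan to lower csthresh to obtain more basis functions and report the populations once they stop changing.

Yes, go ahead. Chasing a bigger basis goes wrong when people do it by raising omax, which sets both the resemblance a child must have to its parent and the resemblance it may have to existing functions. Extreme values can then suppress spawns and slow the decay. Yours stays at 0.5, inside the recommended 0.4–0.6 window, and csthresh has no such opposing roles. Reduce it until spawning triggers as each peak begins, reuse the same initial conditions, and report the curve once further reductions leave it essentially unchanged.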